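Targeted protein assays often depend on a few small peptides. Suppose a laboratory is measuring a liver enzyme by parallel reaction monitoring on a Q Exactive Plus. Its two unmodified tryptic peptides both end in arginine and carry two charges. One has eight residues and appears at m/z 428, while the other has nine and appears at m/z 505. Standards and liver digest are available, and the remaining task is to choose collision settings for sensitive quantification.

The most important decision is where the search begins. The customary normalized collision energy (NCE) of 27 converts to direct collision energy (CE), for doubly charged ions, as follows:

CE ≈ NCE × (m/z ÷ 500) × 0.9

At m/z 428 this gives about 21, yet such peptides usually produce the most signal at 10-12. Near m/z 505, expect 12-14. Trimming a few units from the converted value therefore still overshoots. Short peptides with a mobile proton are thought to cleave so easily that surplus energy chiefly destroys useful fragments.

1. Inject the standards at direct CE 10, the lowest available value. Raise it by 2 per injection until the response has clearly fallen.
2. Plot peak area against CE for roughly the ten strongest fragments and for their sum. The smaller peptide may show no rise at all. Describe its maximum as being at the instrument limit if so, because a lower energy might have been better still.
3. If NCE is also of interest, acquire a separate series, since the conversion is approximate. Direct CE usually gives the stronger signal.
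4. Examine the liver digest, where intense fragments often suffer interference. Select a clean quantifier and choose CE again from that ion's curve, retaining sufficient qualifier signal to verify ion ratios.
5. Run the chosen settings and NCE 27 in triplicate. Short peptides usually benefit, whereas those of about 12-14 residues may gain nothing.

These ranges rest on few peptides and a single instrument, so they serve only to position the search. Individual peptides, such as one containing histidine, may need more energy. The ranges do not apply to triply charged precursors and are untested for lysine-terminated peptides, modified peptides and other instruments. The best energy for identification may also differ.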